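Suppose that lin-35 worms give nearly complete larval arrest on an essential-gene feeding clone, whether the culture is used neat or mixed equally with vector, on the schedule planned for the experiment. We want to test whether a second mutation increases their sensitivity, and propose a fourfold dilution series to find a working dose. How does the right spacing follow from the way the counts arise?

The expected arrested count is N × p(f), where N is the number of progeny and p(f) is the arrest probability at RNAi fraction f. Enhancement can add at most 1 − p(f), so we need p well below 1. Fine steps near full strength make sense when p(1) is near 1 but p(0.67) is already small. Here p(0.5) is still near 1 on the same schedule, so the decline lies somewhere below 0.5, and geometric steps search that range efficiently. Go ahead with 12.5%, 3.1% and 0.8% culture plus vector, keeping the schedule fixed.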